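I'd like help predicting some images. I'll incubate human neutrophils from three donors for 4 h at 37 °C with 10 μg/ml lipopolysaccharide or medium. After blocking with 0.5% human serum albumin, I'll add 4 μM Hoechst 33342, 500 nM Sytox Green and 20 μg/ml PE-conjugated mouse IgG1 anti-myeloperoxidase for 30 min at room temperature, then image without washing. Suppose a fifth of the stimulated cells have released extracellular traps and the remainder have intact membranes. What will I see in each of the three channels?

The three probes differ in what they can reach. Hoechst crosses intact membranes, whereas Sytox Green stains only DNA that is outside cells or behind a damaged membrane. The antibody is also excluded from intact cells, so without permeabilization it cannot reach myeloperoxidase stored in granules.

In the Hoechst channel, you will see bright, lobed nuclei in the intact four fifths. Traps will appear as fainter clouds or strands because their DNA is spread out.

In the Sytox channel, the trap-forming fifth will stand out as bright, diffuse patches and fibres, often larger than a cell. Intact cells will stay dark.

In the PE channel, myeloperoxidase will decorate those same structures, often in a speckled pattern. Intact cells will be essentially negative, with at most a faint rim after activation. Unbound antibody will add an even background because you haven't washed.

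Could the PE signal just be antibody sticking to DNA or debris? Some may stick, but you have blocked with albumin, and traps carry abundant, accessible myeloperoxidase. Nonspecific binding would add a little signal to structures that are already positive, leaving the predicted pattern unchanged.

In the overlay, expect about one cell in five to be associated with a triple-positive trap and the rest to show blue nuclei alone. The medium controls should be almost entirely Hoechst-only, apart from an occasional dead cell or spontaneous trap.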